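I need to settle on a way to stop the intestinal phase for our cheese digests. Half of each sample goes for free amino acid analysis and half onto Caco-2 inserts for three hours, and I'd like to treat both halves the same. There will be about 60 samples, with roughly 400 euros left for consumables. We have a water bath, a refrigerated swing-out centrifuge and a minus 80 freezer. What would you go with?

I'd heat-stop each whole digest before splitting it. This costs almost nothing and adds no inhibitor to harm the cells.

1. Heat small volumes in screw-cap tubes at 95°C for five minutes, timed once a dummy tube reaches temperature.
2. Cool on ice, then spin at about 4,000 g for 20 minutes at 4°C.
3. Collect the liquid beneath the fat, aliquot and freeze at minus 80.

Treat enzyme-only blanks identically, since they contribute amino acids. Bile survives heating, so first check TEER over three hours at 1:10, 1:20 and 1:40 in HBSS. Deproteinise the analytical half as your method requires.

Heating can lose some glutamine. If that matters, or the cells need too much dilution, use cold 3 kDa spin filters instead, although 60 could swallow your budget. Filtrate from 10 kDa ones can leave monolayers leaky at 1:10. Results vary between labs, so check TEER and amino acid recovery on your fattiest cheese before buying the full set.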